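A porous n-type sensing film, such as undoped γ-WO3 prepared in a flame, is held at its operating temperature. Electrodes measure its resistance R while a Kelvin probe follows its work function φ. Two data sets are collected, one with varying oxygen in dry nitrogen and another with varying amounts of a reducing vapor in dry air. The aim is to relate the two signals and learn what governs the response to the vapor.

Begin with Δφ = qΔVs + Δχ + Δ(Ec − EF), whose terms represent band bending, electron affinity and the bulk Fermi position. For conduction over grain barriers, write Δln R = qΔVs/(m₀kT), where m₀ is about one under depletion control. With the bulk unchanged, substitution gives

Δφ = m₀kT·Δln R + Δχ.

Using oxygen to find m₀ therefore presumes Δχ = 0. If adsorbed molecules alter dipoles while transferring little charge, χ varies independently and can reverse the trend in φ. This is a possible, unconfirmed reason why flame-made, undoped γ-WO3 can respond non-monotonically to dry oxygen. Because little evidence exists, test each film: oxygen must raise both signals reversibly and leave ln R linear in φ. Otherwise, fit no reference.

Now hold oxygen constant and vary the vapor. If its affinity contribution is zero or proportional to band bending, Δχ = a·qΔVs, then

ln(R/R_air) = Δφ/(mkT), with m = m₀(1 + a).

Thus the vapor data can be log-linear even when the oxygen data are unusable. Fit them separately and let their m guide the interpretation. A value near one fits the depletion picture, and a much smaller one suggests something beyond band bending. Since only the product m₀(1 + a) is measured, straightness cannot establish that a is zero.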